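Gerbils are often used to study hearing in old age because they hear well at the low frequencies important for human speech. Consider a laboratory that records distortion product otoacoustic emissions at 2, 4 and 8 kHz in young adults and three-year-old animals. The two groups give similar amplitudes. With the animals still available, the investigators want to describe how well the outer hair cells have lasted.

The usual approach treats an unchanged emission as evidence of an almost unchanged cell population, but a depleted cochlea can still emit strongly. Old mice that hear well can have nearly youthful amplitudes while lacking roughly half to three quarters of the outer hair cells at the corresponding place. Their losses can begin at the apex, making low and middle frequencies especially misleading. Those proportions may not hold in gerbils, so survival must be measured directly.

Collect the recorded cochleae from both age groups, and stain whole mounts with phalloidin and an antibody to myosin VI. Sample from apex to base, noting distance from the apex and using a gerbil frequency map to include each tested place. Count inner and outer hair cells separately along 100 micrometer lengths, taking extra fields where loss is uneven. Percent survival is 100 × old density / mean young density at the same place in the same stock.

Set each result beside its amplitude change. Where the two conflict, verify the mapping and inspect adjacent fields. A confirmed low count stands, however normal the emission.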